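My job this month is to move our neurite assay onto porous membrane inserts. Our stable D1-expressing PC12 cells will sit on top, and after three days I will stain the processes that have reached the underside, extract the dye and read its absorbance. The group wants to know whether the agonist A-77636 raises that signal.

The dye will also count neurites apparently driven by the cells' own dopamine, which stable lines still produce. That could swamp the agonist's contribution.

I'll therefore grow and seed the cells with D1 blocked by 10 µM haloperidol. Next day I'll rinse both chambers thoroughly, then keep 10 µM reserpine in every insert to deplete dopamine. The response is agonist absorbance minus vehicle absorbance, both under reserpine.

Since these doses are only starting points, I'll first verify that vehicle membranes stay pale and 10 µM SKF81297 brings the staining back.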